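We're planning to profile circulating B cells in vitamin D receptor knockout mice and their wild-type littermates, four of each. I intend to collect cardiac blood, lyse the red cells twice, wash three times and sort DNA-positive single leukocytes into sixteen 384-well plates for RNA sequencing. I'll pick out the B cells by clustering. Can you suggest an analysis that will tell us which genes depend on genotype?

Leukocytes sorted from mouse blood can arrive with haemoglobin RNA even after two lyses and three washes. Something like two wells in five may be affected, although your share could differ. A plain genotype test risks bias if that RNA is abundant, while throwing the wells away could leave you short of B cells.

Start by converting Hba-a1, Hba-a2, Hbb-bs and Hbb-bt to log(normalised counts per million + 1) and taking their mean in each well. Put raw globin counts and their percentage of the total beside this score. Compare these across your eight mice and sixteen plates, watching for an imbalance between genotypes.

With little globin, or only a few positive wells, you can test as usual. With substantial amounts in many wells, hold on to all convincing B cells that have enough other reads. Fit genotype alone and then genotype plus score, treating mice as the replicates. The second model is not known to be better, so compare their effect sizes. Finish by refitting in B cells without globin, and call a gene genotype-dependent when its direction and rough size agree throughout.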